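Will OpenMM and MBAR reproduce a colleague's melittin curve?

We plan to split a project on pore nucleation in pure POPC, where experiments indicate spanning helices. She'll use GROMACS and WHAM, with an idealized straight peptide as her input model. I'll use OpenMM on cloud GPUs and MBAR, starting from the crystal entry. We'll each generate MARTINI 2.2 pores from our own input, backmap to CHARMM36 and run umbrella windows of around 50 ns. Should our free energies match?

Expect yours to be higher, by something like 25 kJ/mol, and expect only hers to show a metastable pore. Your input gives a kinked secondary structure assignment, while hers should give a continuous helix. Those assignments produce different starting structures, which 50 ns windows don't erase. MBAR can only reweight what was sampled, and both curves will look converged, so it would be easy to blame the software.

That said, this comparison comes out differently in different labs, so check it within one pipeline. Use the continuous helix as your working default, and verify that it has 60° proper dihedrals at 400 kJ/mol all along the backbone, including the terminal residues. Build the kinked system in exactly the same way and membrane, with three independent replicas for each. After backmapping and 50 ns, look at how many peptides line each pore and whether they span it or form U shapes. Calculate both profiles whatever you see.

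Don't assume the lower curve wins, because an imposed helix may linger too. Use the helix if they agree within replica error, and otherwise publish both as dependent on preparation.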